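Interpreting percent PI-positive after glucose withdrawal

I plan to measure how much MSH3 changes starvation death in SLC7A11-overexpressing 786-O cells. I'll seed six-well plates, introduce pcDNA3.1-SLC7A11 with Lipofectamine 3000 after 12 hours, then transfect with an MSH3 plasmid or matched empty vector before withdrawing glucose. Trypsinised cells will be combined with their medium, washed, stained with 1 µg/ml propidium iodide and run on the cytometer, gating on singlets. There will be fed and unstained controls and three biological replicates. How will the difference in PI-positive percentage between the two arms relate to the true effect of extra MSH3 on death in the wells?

Let's imagine we got the wrong difference while the fed and unstained controls looked perfect. What could they have missed? One candidate is unequal SLC7A11, which would be harmless until glucose ran out and cystine reduction drained NADPH. Could the second plasmid cause that? Both arms receive the same SLC7A11 transfection first, then the same lipid exposure and backbone, so toxicity and promoter competition are largely matched. We're left with the burden of making MSH3, which would have to shift cystine uptake substantially in cells already overexpressing the transporter. That seems unlikely, and any specific regulation of SLC7A11 by MSH3 would be part of the effect we want to measure.

Next we work back to the harvest, since fed wells contain too few dead cells to reveal their selective loss. The big error would be discarding floaters, but we pool the medium with the trypsinised cells. Some corpses will still fragment or disappear in the wash. As a rough illustration, if true death is 40% and 60% and we lose a fifth of the dead cells, we read about 35% and 55%, leaving the gap almost intact. We would need extensive disintegration, or a scatter gate excluding shrunken cells, to be badly misled.

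Finally, only some cells take up the MSH3 plasmid. That dilutes the effect relative to what happens in an expressing cell, but it dilutes actual death in the well and our readout equally.

So we should expect the PI difference to track the true effect in the wells, in direction and approximately in size, at the time of harvest. We keep the small, dead cells inside the gate, compare each arm with its fed baseline, and report the percentage point difference as the effect across the whole transfected culture.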